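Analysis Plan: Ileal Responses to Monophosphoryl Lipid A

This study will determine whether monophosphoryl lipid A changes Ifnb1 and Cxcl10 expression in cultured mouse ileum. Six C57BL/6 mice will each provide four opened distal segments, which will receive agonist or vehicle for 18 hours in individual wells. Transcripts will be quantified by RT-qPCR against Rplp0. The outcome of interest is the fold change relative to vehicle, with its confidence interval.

Samples. Every well will yield two separately analyzed specimens: shed villi and residual wall. Villi released during culture can be the sole source of detectable induction, so sampling only the wall risks a false negative, while pooling would shrink the effect. Medium and cold PBS rinses will be centrifuged at approximately 500 × g for five minutes at 4 °C, and pellets will be lysed immediately.

Allocation. Each animal will contribute two segments with a Peyer's patch and two without, since patch status may affect the strength of the villus response. One of each type will receive agonist.

Estimation. ΔCq will equal target Cq minus Rplp0 Cq. Agonist-minus-vehicle differences will be calculated within mouse, specimen type and patch status, averaged across mice, and reported as 2^−(mean difference). Confidence limits will be transformed likewise.

Quality control. Because recovery conditions have not been validated, pilot microscopy will verify that pellets contain villi. Pellet RNA quantity and integrity will be compared between arms to flag altered shedding or survival.

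Interpretation. No compartment will be presumed to be the responder for this agonist. Uniformly negative findings will prompt earlier sampling and an agonist activity check.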